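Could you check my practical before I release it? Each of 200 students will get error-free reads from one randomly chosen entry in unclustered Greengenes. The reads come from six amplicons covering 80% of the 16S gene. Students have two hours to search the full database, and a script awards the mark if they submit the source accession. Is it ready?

Not yet, because your marking assumes that an incomplete clue has one solution. When the possible answers include many near twins, even a generous clue often fits several, since it takes just one twin whose differences lie in the part withheld.

Your students never see a fifth of the gene. Many will find several perfect matches, pick one, and lose the mark for correct work.

With a panel like yours, only about 40% of entries are unique. That doubles what V4 achieves, and the ties are much smaller, but roughly 120 students will still lack a unique answer. Extract the sequenced bases from every database entry, group those identical across all six regions, and set questions only from entries that amplify and stand alone. To get 200 by random drawing, screen about 660, which allows for a cautious rate of 0.35.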